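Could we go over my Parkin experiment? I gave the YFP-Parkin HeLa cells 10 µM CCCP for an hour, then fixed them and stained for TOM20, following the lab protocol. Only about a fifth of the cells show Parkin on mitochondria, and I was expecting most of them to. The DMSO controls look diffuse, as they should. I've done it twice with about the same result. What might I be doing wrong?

My best bet is incomplete depolarization, because CCCP stocks deteriorate and serum binds the drug. Make a fresh DMSO stock and compare 10 and 20 µM at one and two hours, premixed in warm medium. In a parallel live well, check that 20 nM TMRE signal disappears within minutes. If it persists, switch to 4 µM antimycin A plus 10 µM oligomycin.

If depolarization is complete, see whether two hours fixes it, since recruitment may just be slow. Score before about four hours, when TOM20 loss becomes a problem. Recovery reverses recruitment, so fix directly without lengthy drug-free washes.

If it's still poor, suspect the cells. Thaw an early vial, test for mycoplasma, and blot for PINK1 accumulation after treatment. Score only clearly YFP-positive cells, as expression can drift.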